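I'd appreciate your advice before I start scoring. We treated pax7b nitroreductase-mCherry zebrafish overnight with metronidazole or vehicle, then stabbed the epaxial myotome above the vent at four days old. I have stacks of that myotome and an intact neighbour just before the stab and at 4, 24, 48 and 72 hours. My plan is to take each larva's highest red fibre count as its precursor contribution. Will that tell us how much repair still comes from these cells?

Your peak count could include fibres that never fused with a precursor. After ablation, stabbed fibres can turn red transiently, probably by taking in mCherry from dead cells, and neither of your controls reproduces this.

Follow individual fibres instead. Drop those red before the stab. Also drop those newly red at 4 hours, only in treated wounds, that subsequently fade. Score as candidate repair only fibres gaining persistent label from around 24 to 48 hours, checking that window against vehicle larvae. Report what you dropped, since a few fibres can distort a small count.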